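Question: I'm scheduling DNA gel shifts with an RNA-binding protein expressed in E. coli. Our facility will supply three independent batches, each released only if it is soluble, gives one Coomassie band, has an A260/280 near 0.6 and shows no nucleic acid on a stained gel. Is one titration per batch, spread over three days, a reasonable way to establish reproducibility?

Best answer: Replicates made by one route share whatever that route leaves behind, and a shared inhibitor would make all three read low together. With this sort of protein, the candidate is bacterial RNA, which can persist through harsh purification and weaken a DNA shift. A single Coomassie band says nothing about it.

Your other release criteria do, though. Nucleic acid absorbs strongly at 260 nm, so a ratio near 0.6 together with a blank stained gel is just the evidence you would seek after removing RNA. Your batches will already meet that standard, and there's no reason to double the schedule with RNase-treated arms.

Go ahead with one titration per batch. Keep the probe amount and incubation constant, include the ordinary probe-only and protein-only lanes, and report all three.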